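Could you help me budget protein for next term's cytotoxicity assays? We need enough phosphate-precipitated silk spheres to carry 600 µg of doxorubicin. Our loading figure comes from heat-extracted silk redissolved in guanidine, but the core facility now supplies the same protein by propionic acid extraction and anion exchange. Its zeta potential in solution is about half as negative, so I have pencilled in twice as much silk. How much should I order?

Hold the order, because you may need less silk than before. Without guanidine treatment, acid-extracted protein can form more negative spheres despite its weaker solution charge, and carry perhaps one and a half to two times the drug. That is tentative, so check a sample.

Make spheres from the new supply and shake 1 mg overnight with 25 µg of doxorubicin in 1 ml of water. Subtract the micrograms left in the supernatant from 25. Divide 600 by that answer to get the milligrams of spheres required under those conditions, then allow for protein lost during preparation.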